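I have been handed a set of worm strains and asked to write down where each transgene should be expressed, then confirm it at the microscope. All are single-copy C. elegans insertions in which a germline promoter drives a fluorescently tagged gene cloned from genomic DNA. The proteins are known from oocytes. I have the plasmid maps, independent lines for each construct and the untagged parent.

My instinct is to start with the promoter's territory and trim it by translational control, leaving oocytes. But that can only remove tissues, and the rest of the construct might add some. These clones kept their introns, which could contain enhancers regardless of where the proteins are known from.

So I will list all retained native sequence and search the introns in both directions for tissue-defining factor sites, especially those of intestinal GATA factors. I expect about 2Lp accidental matches, with L the total intron length and p the chance of a match at one position. Where there are sites, I will write "oocytes, and plausibly intestine." The mechanism is unproven, so every strain gets checked.

The easy mistake would be dismissing a glowing gut as granules. I need whole animals, a long exposure and age-matched parents at identical settings. I will subtract the parents' mean gut intensity and see whether the remainder exceeds their scatter. If it does, in the tag's channel alone and across independent lines, I will record probable intestinal signal.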